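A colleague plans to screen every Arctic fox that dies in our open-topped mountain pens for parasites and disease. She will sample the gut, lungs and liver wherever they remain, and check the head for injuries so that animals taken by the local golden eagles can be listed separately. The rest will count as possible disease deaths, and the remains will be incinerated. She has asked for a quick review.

Her list of possible disease deaths could include eagle kills. Some penned Arctic foxes killed by golden eagles have an unpunctured skull, with holes across the back of the neck and shoulders instead. She should skin that area and look for punctures and surrounding trauma. She should also open the mouth, since some victims have feathers there even when little else survives. Feathers justify checking tracks and camera images, but cannot by themselves name the killer. I will approve the plan once both checks come before incineration.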